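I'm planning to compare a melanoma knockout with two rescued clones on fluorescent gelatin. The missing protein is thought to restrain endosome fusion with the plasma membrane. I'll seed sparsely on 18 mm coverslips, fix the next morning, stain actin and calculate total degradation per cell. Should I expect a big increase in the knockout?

**Best answer:** Your perturbation could act mainly on one of the things that your total contains. Averaging then makes a sharp, restricted effect look weak and widespread. Psychologists see this when people search for rewards after a demonstration is hidden: a minority copy every choice, for unknown reasons, and the group mean resembles general forgetting.

Your equivalent of that minority may be the spots lying away from cells. If they rise most, the underlying spots will dilute the increase, and you could conclude that the knockout is just slightly more active everywhere. I can't predict the size.

Distant degradation can change much more than degradation under cells, probably because released vesicles carry protease. Mask the actin and keep two counts, dividing inside spots by degrading cells and outside spots by cell-free area. Use equal densities and incubation times in at least three experiments. Before crediting secretion, film all three lines on that same gelatin to check for faster travel, then stain the distant spots for your candidate protease and CD63.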